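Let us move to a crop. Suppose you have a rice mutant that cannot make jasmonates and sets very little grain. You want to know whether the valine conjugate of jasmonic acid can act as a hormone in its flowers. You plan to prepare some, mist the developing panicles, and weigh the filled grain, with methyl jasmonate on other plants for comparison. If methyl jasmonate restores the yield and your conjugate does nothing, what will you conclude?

Before answering, ask what a conjugate that we know is active would have done. That conjugate is jasmonoyl-isoleucine, or JA-Ile. Spray a homemade preparation on jasmonate-deficient Arabidopsis aos plants and you get essentially no seed pods, although methyl jasmonate rescues them dependably. Grind up the flowers and you will even find JA-Ile and its metabolites, because an extract pools everything, whichever cells it reached and whenever it arrived. So the real hormone can fail this kind of test while the positive control looks perfect.

We know this for fertility in aos and in aos gh3.10 jar1. Whether rice behaves that way is something your own experiment has to check, and it costs one treatment. Mist another set of mutants with JA-Ile, using the same vehicle, dose and timetable as for the valine conjugate. Grow the methyl jasmonate plants apart, since that compound evaporates.

At harvest, look at the JA-Ile plants first. If they reproducibly fill grain, interpret your candidate's failure. If they don't, your answer to my question is "inconclusive."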